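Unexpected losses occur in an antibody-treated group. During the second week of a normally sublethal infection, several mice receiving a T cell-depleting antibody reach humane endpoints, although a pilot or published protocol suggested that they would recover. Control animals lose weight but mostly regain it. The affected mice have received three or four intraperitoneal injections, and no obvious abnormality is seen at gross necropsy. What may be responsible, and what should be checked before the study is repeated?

Most likely, depletion has made a sublethal infection lethal, since the second week is when T cells usually control it. Compare pathogen burden and histology with controls, because gross necropsy misses a lot.

- High burden supports this. Retiter the inoculum, compare mouse strain, age and sex with the original protocol, and lower the challenge dose.
- Collapse within an hour of injection suggests anaphylaxis to rat antibody. Use fewer doses or a murinized version.
- Illness in uninfected, treated mice suggests endotoxin, aggregates or contamination. Test the lot and replace it if needed.
- Bacteria in blood or peritoneal cultures suggest injection injury or secondary infection. Review technique and colony health.

If the original protocol depleted CD4 and CD8 cells together, removing just one subset can be more lethal, possibly through unrestrained damage by the other. This varies between models, so check both regimens side by side.

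Before repeating, review the losses with your veterinarian and pilot two or three lower inocula, including isotype and antibody-only controls, with twice-daily checks.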